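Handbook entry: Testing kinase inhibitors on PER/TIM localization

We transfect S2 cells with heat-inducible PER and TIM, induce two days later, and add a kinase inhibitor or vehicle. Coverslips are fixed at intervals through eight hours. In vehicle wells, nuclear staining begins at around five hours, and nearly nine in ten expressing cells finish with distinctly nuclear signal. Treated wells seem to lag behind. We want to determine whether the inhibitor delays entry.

1. Look at the vehicle plateau first. Some S2 sublines appear to be short of importin α1, which binds TIM and thereby brings PER into the nucleus. Suspect this when control entry is slow and stalls with about half the cells still cytoplasmic. Such cells need testing with and without added full-length importin α1. Our controls become almost entirely nuclear, so continue with PER and TIM alone.

2. Use the five-hour onset as the baseline. Efficiently importing cells can also wait five or six hours, so that lag alone is no reason to change the transfection.

3. Run inhibitor and vehicle together in this subline, with the same 30-minute heat shock at 37°C. Changing sublines could change import capacity.

4. Score at least 100 cells per condition on coded slides to avoid bias. Count nuclear, uniform and cytoplasmic cells separately, because pooling can conceal partial entry.

5. Compare both onset and plateau, since a drug could alter either. Report a reproducibly later onset as delayed entry in S2 cells. A claim about the fly's clock also requires evidence from pacemaker neurons.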